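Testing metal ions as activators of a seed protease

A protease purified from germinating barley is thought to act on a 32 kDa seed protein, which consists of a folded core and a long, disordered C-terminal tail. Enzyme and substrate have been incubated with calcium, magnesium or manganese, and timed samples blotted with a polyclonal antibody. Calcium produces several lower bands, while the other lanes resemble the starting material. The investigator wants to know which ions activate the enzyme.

The blot shows that calcium works, but leaves the other two ions undecided. A cofactor can alter how far into a substrate a protease cuts. If only 2 kDa comes off the tail, the remaining 30 kDa keeps most of its epitopes and may merge with the starting band. The calcium lane proves only that deeper cuts are visible.

Repeat the assay with a single dye on a cysteine at the extreme C-terminus, so that even the shortest clip strips fluorescence from the parent band. If the preferred end is uncertain, compare a separate N-terminally labeled batch. Remove all free dye, resolve timed samples on a Tris-Tricine gel with the front retained, and scan entire lanes before staining.

Count an ion as an activator if any product, however small, accumulates beyond the no-ion and no-enzyme controls as the parent fades. To rank the ions, normalize parent fluorescence to time zero, fit F(t) = P + (1 − P)exp(−kt), where P is the plateau, and compare the initial rates, k(1 − P). Report fragment sizes separately.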